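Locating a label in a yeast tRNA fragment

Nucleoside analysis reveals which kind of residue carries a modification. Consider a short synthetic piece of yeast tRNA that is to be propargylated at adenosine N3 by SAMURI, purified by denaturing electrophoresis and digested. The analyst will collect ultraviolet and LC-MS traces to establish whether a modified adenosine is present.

Extract m/z 296.13. The calculated ion, 306.12, misses the purified product, and guanosine hides it in the ultraviolet trace. Short, related RNAs labelled this way gain 38 Da initially but retain only 28 Da after gel purification, probably through ring opening and deformylation. They still undergo click chemistry. Check for the same behaviour in the yeast fragment by measuring its mass before and after the gel. Reserve some undigested material for reaction with biotin azide, and keep a +28 Da preparation if its band shifts relative to unclicked product.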